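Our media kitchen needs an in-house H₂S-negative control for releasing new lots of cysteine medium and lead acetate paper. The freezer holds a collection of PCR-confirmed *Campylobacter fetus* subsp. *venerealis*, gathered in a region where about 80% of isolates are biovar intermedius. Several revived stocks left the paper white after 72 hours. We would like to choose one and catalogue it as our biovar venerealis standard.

A stock can leave the paper white by two routes. It may be biovar venerealis, whose L-cysteine transporter is partly deleted, or it may be an intermedius that has released too little H₂S so far.

Let p be the intermedius share and m the fraction of intermedius missed. Assuming no false positives, the first route contributes 1 − p of all stocks and the second contributes pm. Therefore:

P(intermedius | white) = pm/(pm + 1 − p).

At 72 hours, m is around 0.2, so your probability is 0.16/0.36. Nearly half the candidates could be the wrong biovar, and such a control might later darken and condemn a sound lot.

To shrink m, continue to five days at 37 °C, microaerobically, in a sealed container with an uninoculated blank. Drop every candidate that blackens. If m falls to about 0.05, one remaining candidate in six is still intermedius. Finish with the L-cysteine transporter PCR, accepting a stock that gives 310 bp and rejecting any that gives 714 bp.

These miss rates are tentative and may differ between media, so estimate yours against PCR.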